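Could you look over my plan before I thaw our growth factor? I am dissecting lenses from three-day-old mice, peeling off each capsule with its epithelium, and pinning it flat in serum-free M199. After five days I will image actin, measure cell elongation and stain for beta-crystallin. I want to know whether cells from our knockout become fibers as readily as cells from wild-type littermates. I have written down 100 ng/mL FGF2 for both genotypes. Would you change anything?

Keep the 100 ng/mL FGF2. That dose becomes a problem when the aim is to preserve existing fibers in an intact mouse lens for a day. There, about 1 ng/mL suffices, and higher doses suppress normal basal protrusions and crowd the tips. Your pinned epithelia are explants that must differentiate, which requires the high dose. Run both genotypes with the same FGF2 batch, include explants of each without FGF2, and confirm that treated wild-type cells elongate and make beta-crystallin. Then compare the genotypes as planned.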